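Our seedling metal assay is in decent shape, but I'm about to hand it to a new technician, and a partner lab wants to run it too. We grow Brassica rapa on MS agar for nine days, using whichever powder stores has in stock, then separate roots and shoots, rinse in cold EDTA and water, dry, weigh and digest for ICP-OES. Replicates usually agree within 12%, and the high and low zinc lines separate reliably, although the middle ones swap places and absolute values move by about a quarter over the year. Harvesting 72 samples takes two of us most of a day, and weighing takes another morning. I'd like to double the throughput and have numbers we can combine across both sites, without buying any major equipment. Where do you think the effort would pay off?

I'd put the effort into standardising the medium and running shared controls, then cut the handling per sample. Your 12% replicate agreement is fine, and the drift is the main obstacle to combining data.

- Buy one lot each of MS and agar, and split them between sites. Changing powder is the likeliest source of drift, and agar contributes metals too. Fix the sucrose, pH, plate volume, light and harvest time, and overlap old and new lots when restocking. Ask for the powder's full composition first, since premixes can contain citrate, a chelator that can lower seedling iron and shift zinc unequally between Arabidopsis genotypes. That may not apply to B. rapa, but a shared lot wouldn't cancel it, so choose a citrate-free powder or check your control lines on it beside MS made from individual salts.
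- Grow the same high, middle and low zinc lines in every run, from shared seed. Randomise plates and fit site and run in the analysis. The middle lines may simply be too close to rank, so replicate across runs if their order matters.
- Include two blanks, a certified plant reference and a shared bulk seedling powder in each digest batch. These separate analytical drift from growth differences.
- Drop roots from routine screening if your existing data show that shoots alone give the answer. Roots need most of the cleaning, while shoots clear of the agar need only a quick water rinse. This is your best chance of doubling throughput. If you need translocation data, collect roots from selected lines and rinse them in batches in mesh baskets, with fixed timings.
- Pool enough seedlings for at least 20 mg dry weight, so weighing is less fiddly, and send balance readings straight to a spreadsheet with barcoded labels. Fresh weight is a reasonable shortcut only if dry matter content is similar across lines.

If harvest is still the bottleneck, stagger sowings to give two harvests a week, each with its own controls.

Before switching, run about six lines through the old and shortened protocols. Then have the technician and partner lab each run them three times, swapping some digests to check the instruments. If those disagree, send all dried samples to one ICP. Film a harvest too, because cutting position and blotting rarely survive a written protocol.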